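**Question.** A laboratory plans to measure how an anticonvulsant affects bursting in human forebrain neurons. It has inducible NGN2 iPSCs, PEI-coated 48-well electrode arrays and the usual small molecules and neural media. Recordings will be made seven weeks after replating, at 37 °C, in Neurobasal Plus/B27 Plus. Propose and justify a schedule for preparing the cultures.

**Model answer.** The final medium suits mature cells, but the culture must first pass through a stage when its fate can be changed. Ingredients that merely support a committed cell can steer an uncommitted one, so the time of first exposure matters.

Freshly induced NGN2 neurons are at such a stage. Plus shifts them toward a posterior identity even after patterning, with retinoids the unproven suspect. They remain active, so their drug response would be wrongly attributed to forebrain neurons.

The schedule should establish identity first and postpone Plus. Give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, followed by 2 µg/mL doxycycline for two. Replate in standard Neurobasal with B27 lacking vitamin A. Change to Plus after seven days, when it supports strong firing with little effect on gene expression. A week later, confirm widespread FOXG1 and TBR1 staining and low HOXA1.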